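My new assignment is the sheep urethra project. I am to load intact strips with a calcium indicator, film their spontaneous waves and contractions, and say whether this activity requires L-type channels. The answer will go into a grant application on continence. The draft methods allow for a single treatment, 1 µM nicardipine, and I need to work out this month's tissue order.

I'll need more tissue than the draft implies. If the waves survived nicardipine, I would be tempted to call them L-type independent, yet another bottle could tell me the reverse. That is what happens in isolated mouse renal pelvis. Waves there largely keep their frequency and propagation in 1 µM nicardipine, but 1 µM isradipine abolishes them within minutes, an effect that might involve T-type block. I have no grounds to predict which way sheep urethra will go, so the comparison belongs in my own bath.

First, I'll allocate strips from each animal to four treatments: nicardipine, isradipine, the T-type blocker TTA-A2 and vehicle. No strip gets a second drug, and each is judged against its own starting activity. Adding isradipine is the change that matters most.

Second, I'll build concentration curves for contraction. After baseline I'll start at 1 nM and rise tenfold to 10 µM, with ten minutes of equilibration and five of recording per step. Vehicle strips will follow the same clock to show any fading.

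Third, I'll image other strips for ten minutes untreated and twenty minutes at 1 µM, scoring wave frequency and distance travelled.

Fourth, I'll measure movement in its own right. The mouse pelvis can go on contracting irregularly in isradipine after visible waves have gone, so I won't let one readout stand in for the other.

Finally, I'll fix the interpretation now. Inhibition by TTA-A2 would suggest that T-type channels contribute, though it wouldn't show that isradipine works through them. Suppression by both dihydropyridines at submicromolar concentrations would let the application claim support for L-type dependence. If they part ways, the application will state which drug worked and which didn't, without choosing a channel. I'm ordering tissue for four groups.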